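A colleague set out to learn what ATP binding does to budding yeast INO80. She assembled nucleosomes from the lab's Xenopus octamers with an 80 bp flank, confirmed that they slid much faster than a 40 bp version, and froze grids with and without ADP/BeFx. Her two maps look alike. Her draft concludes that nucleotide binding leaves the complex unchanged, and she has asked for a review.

The conclusion holds only for frog nucleosomes. Yeast INO80 slides these tens of times more slowly than yeast nucleosomes, probably because they favor a ground state. The flank control cannot reveal this, since length dependence survives with either histone source.

She should rebuild the substrate with yeast H2A, H2B and H3. Replacing only the dimer or only H3 leaves a severalfold deficit. Xenopus H4 can stay, as it matters little and yeast H4 is hard to make.

Before freezing again, she should compare both substrates on identical DNA, using 40 nM enzyme and 10 nM nucleosomes at 10°C. Fitting the fraction remodeled to y = p + (y0 − p)exp(−kt), with starting fraction y0 and plateau p, gives the rate constant k.

She should then repeat both structures on the new substrate, classify the pooled particles, and trace each to its condition. With the analog, she can expect closed ATPase lobes, more unwrapped DNA and weaker Arp8 module density. Good particles lacking that density should be kept. They may be the activated state, although their link to faster sliding is only correlative.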